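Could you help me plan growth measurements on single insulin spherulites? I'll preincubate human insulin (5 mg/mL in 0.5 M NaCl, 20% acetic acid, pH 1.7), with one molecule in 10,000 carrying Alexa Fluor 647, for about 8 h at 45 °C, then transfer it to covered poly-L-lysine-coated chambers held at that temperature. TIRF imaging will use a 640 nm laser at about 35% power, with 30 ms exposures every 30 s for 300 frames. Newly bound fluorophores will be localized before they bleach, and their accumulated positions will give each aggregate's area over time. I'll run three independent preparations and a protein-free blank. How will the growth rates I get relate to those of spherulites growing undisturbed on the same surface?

Your rates should be essentially those of spherulites growing unilluminated on the same poly-L-lysine surface at 45 °C, within the scatter between aggregates.

The obvious thing to wonder about is whether light strong enough to bleach the dye also heats or damages the growing protein. To change the rate, it would have to warm the growth front for a meaningful share of the time, or spoil an appreciable fraction of the sites where insulin adds.

Heating falls far short. Insulin and the solvent barely absorb at 640 nm, and your roughly 0.86 mM protein carries only about 86 nM dye. Even allowing for dye concentrated in an aggregate, very little light is absorbed, and heat leaves a region that size in milliseconds or less. The laser is also on for just 0.1% of the time, a total of 9 seconds in 2.5 hours, so almost all growth happens in the dark.

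Photochemistry is limited by the sparse labelling. Alexa Fluor 647 is a poor singlet oxygen sensitizer, and each molecule stops contributing once it bleaches. Even if every dye damaged its own insulin and ten neighbours, that would affect only about 0.1% of the incorporated protein, leaving the growth front almost entirely intact. TIRF also excites only the first 100 to 200 nm or so above the glass, so the solution supplying new insulin is practically untouched.

You can therefore run the experiment as planned. Use the blank to set your threshold for false localizations, build each aggregate's outline from the accumulated positions, and take the slope of area against time over its growth phase. This gives the rate at which its footprint expands along the surface. For roughly circular aggregates, the slope of √(area/π) gives the radial rate. Summarize each preparation separately, and use the three preparations as your independent replicates.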